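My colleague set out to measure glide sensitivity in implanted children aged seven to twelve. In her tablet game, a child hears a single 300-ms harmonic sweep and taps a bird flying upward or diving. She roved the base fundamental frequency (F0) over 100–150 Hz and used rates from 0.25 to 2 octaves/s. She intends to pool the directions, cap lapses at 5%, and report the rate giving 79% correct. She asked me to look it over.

The most important change is to the question the game asks. A child hearing one sweep partly chooses the upward bird because the sound is high. Roving does not stop this, and pooling conceals it, because height helps one direction while hurting the other. Simply adding faster sweeps would also bring high-starting falls that get called rises.

Her rates do need to increase, though. Implanted children's thresholds lie around 2.5 octaves/s, beyond her fastest sweep. Many also level off well short of perfect, which makes both her lapse cap and her criterion too strict. I recommended this revision.

1. Keep the rove, but give each trial's rise and fall identical limits, from the base to base × 2^(rate × 0.3).
2. Let three birds sing, 300 ms apart. The first sings either sweep at random, and the others sing the same sweep and its reversal in shuffled order. Ask which differed from the first. Limit level variation to ±3 dB so that loudness does not attract taps.
3. Teach the game at 11 octaves/s until the child scores 80% over 20 trials. If several blocks fail, offer 21 and go no further, since steeper sweeps largely leave the range of temporal pitch.
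4. Interleave rates doubling from 0.17 to 11 octaves/s, giving ten trials per direction at each, then recenter on the child's transition.
5. Fit rising and falling targets separately with Weibull curves on log rate, weighted by trial numbers. Set Gaussian priors of 50 ± 10% on the floor and 0 ± 30% on lapses.
6. State threshold as the rate where d′ = z(P_rising) + z(P_falling) equals 0.77, with z the inverse cumulative normal. Mark it unmeasurable if there is no crossing.

The evidence behind these values is slim, so she should inspect each direction for opposite slopes across base F0 and for deteriorating steep falls. Success will show that children distinguish the sweeps, though they may still be unable to name the direction.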